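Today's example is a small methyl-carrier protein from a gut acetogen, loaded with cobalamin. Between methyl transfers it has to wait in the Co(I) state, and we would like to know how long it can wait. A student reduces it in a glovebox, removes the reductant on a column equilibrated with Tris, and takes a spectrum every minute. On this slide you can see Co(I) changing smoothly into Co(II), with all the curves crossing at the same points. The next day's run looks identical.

Whose timescale is this? Some of you will say the protein's, and others will blame a little oxygen. Before choosing, remember that Co(I) is very reactive and is surrounded by far more buffer than protein. Those crossing points suggest that one species becomes another, but they do not tell us what drives the change.

In the photoreceptor CarH, Tris shortens the life of bound Co(I) relative to phosphate. The evidence is narrow, and we do not know whether the cause is Tris itself, a contaminant or a change in the protein. For our carrier, we have to ask experimentally.

So the first and most important move is to prepare it in phosphate. Try 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Exchange it properly, because diluting 50 mM Tris tenfold leaves you with 5 mM. If phosphate precipitates a metal you need, screen other buffers.

Next, run a Tris sample alongside. Give both the same pH, ionic strength, temperature, degassing, reduction and lighting. Watch Co(I) fall around 388 nanometres and Co(II) rise around 475. If the decay is exponential, fit A(t) = A∞ + ΔA·exp(−kt), and divide ln(2) by k for the half-life.

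Suppose phosphate gives the slower decay. Now put Tris back, at several concentrations. If the rate climbs with the dose, you have implicated that component.

Then freeze a time series for EPR, where silent Co(I) should give way to visible Co(II). This also helps with the oxygen question. Air would carry Co(II) onward to a superoxo species and then Co(III), which absorbs at 352 to 359 nanometres. Lasting Co(II) makes a large leak unlikely, though traces remain possible.

Finally, write the buffer, concentration, pH and temperature beside your answer. Your longest half-life is a lower bound on how long this protein can wait.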